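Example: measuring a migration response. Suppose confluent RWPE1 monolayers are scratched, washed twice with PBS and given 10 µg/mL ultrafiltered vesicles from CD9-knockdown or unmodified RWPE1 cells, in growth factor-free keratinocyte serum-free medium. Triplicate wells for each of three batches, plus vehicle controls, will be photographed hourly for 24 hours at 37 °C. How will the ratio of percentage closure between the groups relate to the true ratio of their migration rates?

Percentage closure is the distance advanced by the two edges divided by the starting gap. If the edges move at roughly steady speeds and the gaps start at similar widths, time and width cancel when you divide one group by the other, leaving the ratio of their speeds.

One thing that could upset this is cell division, if the two vesicle preparations affect it differently. Your cells are confluent and deprived of the EGF and pituitary extract on which their growth depends, so division should be slow. Cells prompted back into cycle would also need much of the 24 hours to reach mitosis, and only some of the added cells would contribute to advancing the edge. As a rough estimate, I would expect cell numbers to differ between groups by a few percent. That could shade a very small effect, but explaining something like a 1.5-fold difference would take a substantial burst of division, which is unlikely here and would show in your images.

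The other consideration is the ceiling at 100%. Once the faster wound closes, the slower one catches up and the ratio shrinks towards one. Without growth factors, an ordinary scratch several hundred micrometres wide will probably remain open for most or all of the run. Your hourly photographs also let you use an earlier interval if it does close, so this need not bias the comparison.

You can expect the closure ratio to approximate the true ratio of collective migration rates, with no substantial systematic distortion. For example, 45% against 30% closure would mean about 1.5 times the speed. Take the ratio while both wounds are open and closing steadily, using edge advance in micrometres per hour if starting widths differ, and use the vehicle wells to show whether each preparation raises or lowers migration from baseline.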